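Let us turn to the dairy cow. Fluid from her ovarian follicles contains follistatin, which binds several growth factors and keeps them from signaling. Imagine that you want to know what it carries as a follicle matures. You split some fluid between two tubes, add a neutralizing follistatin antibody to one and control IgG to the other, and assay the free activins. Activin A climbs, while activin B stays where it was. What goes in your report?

You cannot yet say that little activin B was bound. An antibody can pry one ligand loose and leave its neighbor attached, whatever the word "neutralizing" suggests.

So build the complexes yourself. Put follistatin on a plate, load each activin separately, and only afterward add antibody or control IgG, keeping activin constant. Wash, detect what remains, and subtract background. One minus the ratio of antibody signal to control signal is your fraction displaced. If activin B will not budge, report its flat level as inconclusive and measure its complexes directly.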